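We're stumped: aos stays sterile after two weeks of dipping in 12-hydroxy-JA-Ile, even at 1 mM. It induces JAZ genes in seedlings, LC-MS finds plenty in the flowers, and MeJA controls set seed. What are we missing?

You're missing a JA-Ile control applied the same way. Even JA-Ile, the active hormone, can fail to restore fertility by spraying or dipping, probably because polar conjugates barely reach the anthers in closed buds. MeJA penetrates more easily and also acts as a vapour, so it only shows that your plants can be rescued. Until JA-Ile rescues by your route, your negative is inconclusive.

I'd consider these explanations, in order:

- It never builds up in the stamens. Whole-flower LC-MS includes residue on the sepals, and even breakdown products don't show that it reached the anthers in time. Dip aos in mock, your compound or equimolar JA-Ile, then measure JAZ10, MYB21 and MYB24 in stage 12 stamens at about 2 and 8 hours. Suspect poor entry or quick clearance if JAZ10 stays flat. Measure your compound and 12-carboxy-JA-Ile in stamens from washed buds. Try direct application inside opened buds with 0.05% Tween 20, starting with JA-Ile because this route is unproven.
- It reaches the stamens but doesn't activate them enough. It can signal through COI1, but hydroxylation is also part of JA-Ile turnover. JAZ genes are easily induced, whereas fertility needs filament elongation, viable pollen and dehiscence all on time. JAZ induction with little MYB response would support this, provided JA-Ile induces both.
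- The seedling result overstates its activity. Wild-type seedlings can supply their own jasmonate, and trace JA-Ile could also induce JAZ genes. Run a dose series against JA-Ile in aos seedlings, and check the stock's purity and isomer composition, since stereoisomers differ greatly in activity.

Start daily JA-Ile dips on at least six plants, and meanwhile look at freshly opened treated flowers. Score filament length, dehiscence and pollen germination, then dab their pollen onto their own stigmas. If that gives seed, you have partial rescue that silique counts were hiding.

If direct application still fails while JA-Ile works by the same route, I'd report that the compound is insufficient to restore fertility under these conditions, through lower activity or poorer delivery. If both fail, try COI1 binding assays with several JAZ proteins. Going above 1 mM is unlikely to help, because even 0.1% contamination already supplies 1 µM JA-Ile and any rescue would become hard to interpret.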